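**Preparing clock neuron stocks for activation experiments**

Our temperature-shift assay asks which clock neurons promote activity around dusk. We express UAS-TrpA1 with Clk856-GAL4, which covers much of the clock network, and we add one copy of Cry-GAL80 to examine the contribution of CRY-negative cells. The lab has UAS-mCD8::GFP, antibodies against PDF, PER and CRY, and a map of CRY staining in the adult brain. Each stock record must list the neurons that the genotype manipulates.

Fill in the record from images of the combined genotype. Crossing cells off the CRY map can overstate repression, because GAL80 must bind GAL4 and some cells may make too little of it. A promoter that gives bright labelling through GAL4 amplification can still be a poor source of GAL80.

1. **Tabulate driver strength and CRY staining for every cell group.** Repression depends on both the driver and the cell type.
2. **Make a provisional prediction.** Expect loss where CRY is present and the driver is moderate, and retention where CRY is undetectable. Flag the brightest cells as likely to escape, particularly with one GAL80 copy.
3. **Image the experimental genotype, with GFP added, beside siblings lacking GAL80.** This is the deciding step. Keep copy number and microscope settings fixed, and co-stain for PDF, PER or CRY so that you can identify cells that have gone dark.
4. **Score projections along with cell bodies.** One missing cell can be hidden by counting variation, whereas a missing fibre is often clear.
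5. **Remove any escaping cells that would confuse the assay.** Try a second Cry-GAL80 copy, or Pdf-GAL80 for PDF neurons. Image again, since either remedy may be incomplete.
6. **Interpret behaviour from the observed list.** An effect abolished by GAL80 points to the cells that lost expression. A surviving effect could come from any remaining cell, including a CRY-positive one.

The shortfall can be large. With DvPdf-GAL4, one Cry-GAL80 copy removes only the fifth small ventrolateral neuron and one CRY-positive dorsolateral neuron. It spares the four PDF-positive small ventrolateral neurons, which contain CRY, and apparently the CRY-negative dorsolateral neurons. That pattern rests on qualitative imaging, and the GAL80 to GAL4 ratio is an unmeasured explanation. Do not copy it into the Clk856 record, as this driver may be repressed more broadly.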